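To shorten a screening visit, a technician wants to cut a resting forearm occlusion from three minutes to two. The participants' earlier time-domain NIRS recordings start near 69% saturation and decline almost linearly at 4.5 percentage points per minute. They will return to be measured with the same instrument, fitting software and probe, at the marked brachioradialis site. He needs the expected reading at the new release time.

With inflow stopped, tissue steadily draws down its stored oxygen, and the instrument reports a decline dS/dt = −r. Integrating gives S(t) = S(0) − rt.

The coefficient r reflects the sampled volume and algorithm as well as metabolism, so it can mislead when imported from another device or calculated from oxygen consumption. Here it was measured with the same equipment at the same site, over an interval that includes the new duration. He can substitute directly: S(2) = 69 − 4.5 × 2 = 60%. No instrument adjustment is needed.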